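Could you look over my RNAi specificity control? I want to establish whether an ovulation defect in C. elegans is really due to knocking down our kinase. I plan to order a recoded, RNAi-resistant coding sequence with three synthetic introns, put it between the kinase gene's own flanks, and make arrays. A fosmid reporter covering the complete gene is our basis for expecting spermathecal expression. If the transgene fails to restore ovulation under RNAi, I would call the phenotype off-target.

A failed rescue says something about specificity only if the transgene is expressed in the cells that need it. Your fosmid includes the native introns, whereas your recoded gene drops them. For glb-12, that difference is decisive: its flanks drive somatic gonad expression from arrays only when native introns are present, even as separate fragments. The fragments might supply enhancers, or they might alter array copy number or composition. Your kinase need not share this requirement, but I wouldn't rely on synthetic introns to cover it if it does.

1. Make expression visible, for example by fusing a fluorescent tag to the recoded kinase. Prepare the whole construct, including both flanks, as a linear PCR product.

2. Amplify every native intron of the kinase gene from genomic DNA in short pieces. Leave none out unless you already know which ones matter.

3. Inject the construct at 25 ng/µL with your marker and the fragments at 2–6 ng/µL. If three products cover the introns, begin with 2 ng/µL of each. This is the first remedy I would try, and it lets you keep the synthetic gene as designed.

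4. In parallel, inject the construct without fragments, making up the difference with carrier DNA.

5. Establish three lines from each mix and inspect the spermatheca in about ten animals per line. The injection marker shows only that a worm carries an array.

6. Put expressing lines on RNAi, confirm that the tagged kinase persists, and compare ovulation with that of siblings lacking the array.

If both mixes give spermathecal expression, carry on with the simpler one. If only the supplemented mix does, use those lines. If neither does, work on expression first, and hold off calling the phenotype off-target until you can see the resistant kinase in the spermatheca.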